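A hasty reader, seeing caffeine's sodium signal grow under the TRPM5 blocker TPPO, would decide that this channel contributes nothing in cultured stomach cells. Yet silencing its gene reduces the response. At high doses, TPPO raises the signal unaided, possibly through other channels.

Gadolinium can mislead as well. It is used to measure an inward sodium leak in neurons, but apparently also blocks an unidentified outward current. Near resting voltage the two partly cancel, so the leak looks small. Each subtraction yields the net of everything that the drug touches.

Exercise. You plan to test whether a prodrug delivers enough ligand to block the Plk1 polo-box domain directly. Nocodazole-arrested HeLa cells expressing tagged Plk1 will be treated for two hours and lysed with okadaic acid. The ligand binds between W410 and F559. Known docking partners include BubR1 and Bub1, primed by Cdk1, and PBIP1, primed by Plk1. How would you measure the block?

Solution. Any comparison of treated and untreated precipitates is another subtraction, and will include whatever else changes along with the target. The second contributor here is Cdk1, whose activation Plk1 promotes. The extra effects above hide a contribution, whereas fewer docking sites would inflate this one, making poor delivery look adequate.

BubR1 and Bub1 can fall by a third to over half without competition, probably because Cdk1 slows. Neither nocodazole nor okadaic acid guarantees protection. The evidence across labs is mixed, so your design should test for it.

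Use the slow-migrating, phosphorylated form of PBIP1 as the readout. Divide it by precipitated bait, then divide the treated ratio by the vehicle ratio to obtain F. Apparent inhibition is 1 − F. Confirm that the phosphorylated form persists in the input. Repeat with F559D bait, after verifying that it binds phosphopeptide and resists the released ligand. Its F should stay near 1, and probing it for BubR1 will show whether your cells suffer the indirect loss.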